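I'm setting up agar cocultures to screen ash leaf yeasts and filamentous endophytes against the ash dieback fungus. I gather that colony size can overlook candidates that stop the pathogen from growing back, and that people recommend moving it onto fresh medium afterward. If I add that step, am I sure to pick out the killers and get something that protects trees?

Replating does reveal differences that colony size misses. Yeasts that prevent regrowth inhibit by about a third, much like those that allow it, and the strongest inhibitor can leave the fungus fully viable. A blank plate still needs confirming, however, and killing on agar may or may not mean protection in a tree.

The mismatch occurs among ash leaf isolates already selected for inhibition, on potato dextrose agar with ash extract at 22°C. Under other conditions, look for it with the same steps.

1. Use at least two pathogen strains, with three plates per pairing. Yeasts that abolish regrowth in one strain leave another largely viable.
2. Include the pathogen alone and beside a non-antagonistic isolate. That neighbor costs it roughly 15–30% of its growth and sets your baseline. For filamentous candidates, add the pathogen paired with itself, which nearly halves growth.
3. Measure before controls reach the rim. Use diameters with yeasts. With filamentous fungi, average the radius toward the neighbor and the two at 45° to it. Inhibition is 100 × (C − T)/C, with C the size alone and T the size in coculture.
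4. Put an equal-sized plug of remaining pathogen from every plate on fresh medium. Two weeks later, express regrowth as a percentage of the untreated control. Note any antagonist growing out, as filamentous ones usually do when the pathogen recovers poorly.
5. Confirm zeros with washed, antagonist-free mycelium or a viability stain of hyphae you can identify as the pathogen's. It is conceivable that cells or inhibitors in the plug are holding back a live fungus.

If confirmed killing tracks inhibition, or everything regrows normally, rank on inhibition above baseline. Otherwise, provisionally favor candidates that abolish one strain's regrowth and inhibit the others. Check identity and safety, since some apparent killers belong to plant-pathogenic groups. Then keep both scores for each strain, and compare killers with reversible inhibitors on plants.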